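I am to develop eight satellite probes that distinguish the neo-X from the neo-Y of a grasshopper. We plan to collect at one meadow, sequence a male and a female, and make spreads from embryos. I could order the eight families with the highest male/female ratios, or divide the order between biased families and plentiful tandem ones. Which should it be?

The ratio compares two grand totals, though I care about only a fraction of each. Whatever lies outside that fraction can drown its signal or imitate it, and arrangement never registers.

Here, autosomal arrays could hide Y enrichment, or put a useless family first because my male carries an oversized cluster. I'd also overlook equal blocks at different sites on X and Y.

I'll divide the order, since ranking alone loses those markers. At least four probes will be highly or moderately abundant tandem families, however unbiased. Up to four will have normalized male/female ratios of at least 2, no female reads, or ratios below 0.75, commonest first. Rare male-biased families stay eligible as possible Y-only probes, though that hope rests on one species' W. Hybridizing several embryos of each sex should show which patterns hold.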